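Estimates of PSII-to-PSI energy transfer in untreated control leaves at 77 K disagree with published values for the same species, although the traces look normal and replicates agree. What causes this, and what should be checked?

The likeliest cause is a systematic difference between your method and the published one. These estimates depend on the optics and the calculation, and a constant bias still gives normal traces and tight replicates. I would check in this order.

1. Compare definitions. The fraction of PSI emission due to spillover at Fm, calculated as PSI Fv/Fm divided by PSII Fv/Fm, differs from the fraction at Fo and from the yield of transfer out of PSII. Recalculate one trace with the paper's equations.

2. Compare detection bands. PSII also emits in the PSI channel, inflating the estimate by an amount that depends on the filter. Its long tail outlasts the PSI band, so its share tends to be lowest near 750 nm and rises again beyond. Match the published wavelengths and bandwidths, and use the same correction for this overlap, since correcting can lower the fraction by about 0.1. For absolute values, measure Fv/Fm from 730 to 780 nm and detect PSI at the minimum. Estimate the remaining PSII share by fitting that curve, using the Fm spectrum and assuming a smooth PSII tail.

3. Check that Fo is real. At 77 K, even weak light progressively closes PSII centres. Dark-adapt for at least 30 minutes, freeze in darkness and repeat with a quarter of the measuring light. Also confirm that more actinic light does not raise Fm.

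4. Measure the background. Run a nonfluorescent leaf substitute under liquid nitrogen at the same gains, and subtract it. An offset in the PSI channel lowers the estimate, while one in the PSII channel raises it. A calibrated neutral density filter before the detector will also reveal any nonlinearity.

5. Match the leaf side and excitation colour. Emission at 690 nm is strongly reabsorbed, so the two channels sample different depths, especially in thick, dark leaves.

The quickest clue is to compare each channel's Fv/Fm with the published values. A high value in the PSI channel alone suggests spectral overlap, a low value in just one suggests background, and low values in both suggest light exposure before Fo.

If everything checks out, the difference may be real, since growth light and leaf age affect thylakoid organisation. Grow a few plants under the published conditions, or report treatments relative to your own controls with the optical settings stated.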